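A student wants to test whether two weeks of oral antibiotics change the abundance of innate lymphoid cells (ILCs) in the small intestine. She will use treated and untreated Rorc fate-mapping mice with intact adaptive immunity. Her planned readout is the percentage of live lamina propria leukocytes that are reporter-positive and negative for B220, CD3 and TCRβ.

**What else might she be counting?**
She might be counting CD5-positive T cells. They share the label, pass CD3 and TCRβ exclusion, and can form roughly 40–80% of this gate in unchallenged colon, lung and spleen.

**Does that apply to small intestine?**
She should expect some contamination and measure it in both groups, since a shift in T cells could mimic an effect on ILCs.

**What should she do?**
She should stain CD5 separately, find each sample's CD5-positive fraction, f, and compare the groups using apparent frequency × (1 − f).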